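Dear student,

Picture a well of plant cells given nothing but solvent. They carry a gene for making the hormone auxin that supposedly waits for an inducer, yet it leaks enough to help them form callus tissue. Anyone using that well as the baseline may decide that the gene does no good, because the benefit is already there.

Now picture dried soil, heavily irradiated and labelled sterile. A few hardy Deinococcus cells can survive, and may multiply once it is wet, to be counted as the strain that the experimenter added. In both settings, very little is mistaken for none, and living things can make much of very little. That brings me to your project.

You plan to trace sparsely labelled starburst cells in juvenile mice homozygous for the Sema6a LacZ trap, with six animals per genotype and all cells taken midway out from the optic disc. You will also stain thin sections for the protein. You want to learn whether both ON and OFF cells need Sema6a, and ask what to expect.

Your zero is also a thing disabled but still present, and any output from it could sustain a process with modest needs. The cassette stands where the uninduced switch and the radiation stood. Transcripts spliced around it would be the leak, or the survivors.

The analogy can't tell us which cells will cope, but for this allele that is known. Expect ON arbors less than half their usual area, and normal OFF arbors, probably thanks to residual function. You would be tempted to call the requirement ON-specific.

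In fact, deletion costs juvenile OFF cells nearly half their area. Please test necessity that way. Cross floxed males to Sox2-Cre females, backcross for about five generations, and intercross heterozygotes. Forty pups should usually provide six nulls and six wild types. Verify protein loss by western blot. And if OFF cells look blank in your sections, examine whole cells with a tagged allele at several ages before writing that they lack Sema6a.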